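A hasty reader of recordings from the chloride channel mutant CLC-0 Y512A would assign every closure to its fast gate, since its slow gate supposedly stays open. That gate still shuts frequently, so the fast opening rate comes out too low.

Likewise, cells with disabled ORAI calcium channels can keep producing calcium spikes, which then look channel-independent. An undetected trickle probably refills their stores. In both cases, something merely reduced is counted as absent.

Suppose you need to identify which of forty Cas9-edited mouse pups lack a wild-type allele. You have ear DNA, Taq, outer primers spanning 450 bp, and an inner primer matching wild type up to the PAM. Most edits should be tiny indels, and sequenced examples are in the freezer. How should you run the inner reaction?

Here the supposedly abolished activity is priming on an indel. At 1.5 mM MgCl₂ it can persist, and cycling builds it into a band, so biallelic mutants get missed. Labs disagree on whether heat alone prevents this, so check at your locus.

1. Run an annealing gradient on wild type and known mutants, including one-base indels. Ordinary mix can suffice at 16–30 cycles.
2. Alongside, test 0.75, 0.8, 0.85, 0.9, 1.0, 1.2 and 1.5 mM MgCl₂, with 200 µM dNTPs and 40–45 cycles. Expect a narrow window around 0.8–1.0 mM.
3. Choose conditions where wild type amplifies in three repeats and mutants stay blank. Check that 1% wild type shows.
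4. Sequence pups giving only the outer product.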